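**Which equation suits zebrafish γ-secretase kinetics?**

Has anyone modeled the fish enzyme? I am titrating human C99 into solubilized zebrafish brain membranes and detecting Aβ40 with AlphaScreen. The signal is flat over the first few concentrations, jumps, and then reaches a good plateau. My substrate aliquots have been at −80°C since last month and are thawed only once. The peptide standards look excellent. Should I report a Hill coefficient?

See whether the jump survives with freshly purified C99 first. Frozen substrate can give that shape while remaining highly active at saturation, especially after a week of storage. Aggregated Aβ probably brings extra beads together, which peptide standards do not mimic. That explanation is inferred from one lab's experience, so check your own samples.

Have the membranes ready by solubilizing in fresh 1% CHAPSO, diluting, and preincubating for two to three hours at 37°C. As soon as new C99 is eluted, neutralized and quantified, start reactions at 0.25% CHAPSO. Pick the duration from a time course and read promptly against C99-matched standards, ideally below 5 nM C99.

Then make serial dilutions of your low-substrate reactions. Within the assay's linear range, each twofold dilution should halve the calculated Aβ, within replicate error. If no range behaves that way, make new substrate, as more wells will not help.

Fit passing data to v = Vmax[S]/(Km + [S]). A Hill model deserves attention only if the shape recurs with fresh material.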